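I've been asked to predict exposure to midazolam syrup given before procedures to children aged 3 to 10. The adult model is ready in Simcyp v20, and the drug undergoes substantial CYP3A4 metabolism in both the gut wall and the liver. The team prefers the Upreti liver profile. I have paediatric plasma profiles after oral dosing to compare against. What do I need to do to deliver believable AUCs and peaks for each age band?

The usual move would be to select Upreti and accept the rest, but that makes a choice about the intestine for me. In v20, this profile has no gut ontogeny attached, so a three-year-old gets the adult level of intestinal CYP3A4. The more of a dose the gut wall removes, the more that assumption matters. For oral tacrolimus in children with kidney transplants, the pairing predicts about double the true AUC, with the worst errors in younger children.

In that setting, giving the gut the Upreti curve too removes most of the AUC bias, while leaving peaks roughly 40% high and troughs about a fifth low. Here is what I'll do for midazolam.

1. I'll choose the intestinal curve explicitly and record it separately from the liver curve. This matters most, because otherwise I could blame the liver for a misfit that involves the gut.
2. I'll make one run with the Upreti liver and a flat gut.
3. I'll make a second with the liver CYP3A4 ontogeny parameters copied into the gut, changing nothing else. That curve rises above the adult level in early childhood, so predicted exposure should fall.
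4. I'll compare predicted AUC, peak and end-of-sampling concentration with our observations in each age band, looking at both overall bias and any trend with age.
5. If the team wants Salem too, I'll replace its default maturing gut with my chosen curve, so that only the liver differs.

Is copying the curve sure to work? No. I can rely on what the v20 default does, and on a fixed gut curve making liver comparisons interpretable. But the improved fit is known for tacrolimus in kidney recipients of about 3 to 18 who aren't CYP3A5 high metabolisers, and even there results differ between labs. For midazolam it is only worth a try. I'll run both versions and base the age-band predictions on the one our plasma data favour.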